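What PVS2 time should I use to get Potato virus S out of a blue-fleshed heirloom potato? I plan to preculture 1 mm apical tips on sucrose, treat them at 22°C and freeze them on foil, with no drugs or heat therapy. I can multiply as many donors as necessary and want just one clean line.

Your method cleans tissue by letting only some cells live. In any such method, generous survival can mean that the cells you meant to lose have survived too. The PVS2 time giving the best regrowth probably shelters infected cells near the meristem, so expect it to return plenty of plants that still carry virus S.

The way out is known from experience, and only a little of it: go far beyond that optimum, until about 3–5% of frozen tips regrow. Cutting exposure short loses shoots without curing them, 90–120 minutes generally falls short, and a long soak does nothing unless you also freeze.

Try 120, 135 and 150 minutes, counting organized shoots, and take the time leaving a few percent. Freeze well over 180 tips, since roughly one in 60 yields a clean plant. Screen by RT-qPCR at three months, and repeat on negatives after three greenhouse months.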